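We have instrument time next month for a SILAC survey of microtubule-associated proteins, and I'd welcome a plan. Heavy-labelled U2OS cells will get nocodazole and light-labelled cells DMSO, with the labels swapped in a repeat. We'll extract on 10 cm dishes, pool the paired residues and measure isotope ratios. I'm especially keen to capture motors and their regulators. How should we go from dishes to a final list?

To capture motors, follow up both ends of your ratio distribution. Nocodazole depletes tubulin from U2OS residues but enriches dynein and its partners dynactin, LIS1 and BICD2, so a cutoff for loss would discard them. DYNC1LI1 is known to move to the nuclear envelope and withstand extraction there. Such movement probably underlies the enrichment, though how much sits elsewhere is unresolved.

These conditions are practical, without being a proven optimum.

1. Titrate a one-hour treatment around 6 µM.
2. Give each dish five minutes at 4°C in 100 mM PIPES pH 6.9 containing 30% glycerol, 5 mM MgCl2, 1 mM EGTA and 0.1% each of Triton X-100, NP-40, Tween-20 and 2-mercaptoethanol.
3. Solubilise in 8 M urea and pool equal cell equivalents.
4. Require lower tubulin and EML4 or MAP4 with the drug in both label orientations. Never use dynein to correct mixing or judge success.
5. Image depleted proteins, enriched proteins and unchanged suspects in both treatments, before and after detergent.

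List depleted proteins that localise to microtubules as hits, and decide on the others once you have seen what retains them.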